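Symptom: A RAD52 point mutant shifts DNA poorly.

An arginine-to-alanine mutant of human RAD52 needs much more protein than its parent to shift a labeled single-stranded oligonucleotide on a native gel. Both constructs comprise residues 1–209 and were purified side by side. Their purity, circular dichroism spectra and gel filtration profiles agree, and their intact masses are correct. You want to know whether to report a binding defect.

Likely cause: The substitution has weakened DNA binding.

Comparisons involving full-length RAD52 can be confounded by differing proportions of open rings and more weakly binding closed rings, especially when one variant carries a C-terminal deletion. Evidence for such mixtures varies between laboratories, so check by cation exchange and electron microscopy if you later use longer constructs. Here, both proteins end at residue 209. The isolated N-terminal domain forms only closed rings, so you are already comparing the same form and need no additional separation.

Action: Quantify the defect in the ordinary way.

1. Verify both protein concentrations by absorbance.
2. Titrate the proteins in the same buffer, keeping the probe well below the expected Kd and allowing binding to reach equilibrium.
3. Plot the fraction bound against protein concentration and fit each curve.
4. Repeat independently and report apparent affinities with their uncertainties. Give a lower bound for Kd if the mutant binds too weakly to fit.

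A reproducible difference supports the conclusion that the arginine contributes to ssDNA binding by this domain.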